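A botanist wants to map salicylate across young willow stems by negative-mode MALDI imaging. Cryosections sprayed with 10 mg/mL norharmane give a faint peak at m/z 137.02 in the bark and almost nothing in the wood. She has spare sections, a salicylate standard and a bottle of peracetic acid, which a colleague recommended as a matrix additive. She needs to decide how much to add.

MALDI ions come from analyte associated with dried matrix, so intensity depends on how that matrix crystallizes. The procedure follows from this.

First, an additive can alter crystal growth at levels far below the matrix concentration, here about 60 mM. Stoichiometry therefore sets no safe ceiling.

Second, a little peracetic acid makes crystals finer, while more makes them coarse and irregular. Signal tracks this change. On animal tissue, expect little at 1 mM, roughly a doubling near 5 mM, and a net loss by 10 mM.

Third, if doubling the dose erases the gain, the steps must be smaller than twofold. She should spray 0, 2, 3.5, 5 and 7 mM.

Fourth, crystals depend on the surface beneath them, so the test belongs on stem sections. Before spraying, she dries equal droplets of 1 mM salicylate onto matching regions in triplicate. At m/z 137.02, she then calculates:

gain = mean spot intensity with additive / mean spot intensity without it.

She accepts a level whose gain exceeds replicate scatter and whose coating looks fine and even under a microscope, taking the lower in a tie. The optimum is unestablished for willow, so 5 mM only centers her search.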